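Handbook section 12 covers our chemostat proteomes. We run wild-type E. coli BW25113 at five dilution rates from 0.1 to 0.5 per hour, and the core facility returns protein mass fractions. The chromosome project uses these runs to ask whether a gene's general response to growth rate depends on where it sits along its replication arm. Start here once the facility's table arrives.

1. Download all other wild-type, steady-state E. coli datasets with at least a twofold growth range. This matters most, since our runs alone can give wrong signs and mask or reverse the positional pattern.
2. Match genes to one reference, divide mass fractions by molecular weight, and renormalize, so that all tables count copies.
3. Retain genes detected in at least half of a dataset's conditions. Try both a pseudocount near 10⁻⁸ and omitting zeros, because zeros can drive a fit.
4. Fit ln(fraction) against growth rate per dataset, using three or more conditions. This keeps laboratory baselines out of the slopes.
5. For genes in most datasets, calculate Σ(k/SE²)/Σ(1/SE²) from the slopes k and standard errors SE, so precise estimates count more. Inspect the weights, since short series can look precise by luck.
6. Record sign agreement and individual dataset trends, because disagreement may reflect either noise or regulation.
7. Rerun on about 100 random condition subsets at several sizes. A positional correlation that is still strengthening at full size is probably weakened by remaining noise.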